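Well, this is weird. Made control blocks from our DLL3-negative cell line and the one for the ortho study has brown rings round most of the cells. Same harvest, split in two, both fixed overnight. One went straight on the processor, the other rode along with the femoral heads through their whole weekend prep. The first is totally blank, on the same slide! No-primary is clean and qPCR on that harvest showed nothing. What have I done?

You've most likely made a decalcification artefact. Femoral head prep usually means a long soak in acid, and with clone SP347, a day or two in formic/hydrochloric acid can give negative cells false membrane staining, even after fixation. The mechanism is uncertain. With one harvest, negative qPCR and a blank twin on the same slide, real expression is very unlikely. The clean no-primary says the rings depend on the antibody, but doesn't make them specific.

First, check your clone and find out exactly what the weekend involved, including the solution, time and temperature. If there was no acid, look at extra fixation, heat or the longer processing schedule. Carryover from the bone wouldn't give neat rings on most cells.

To pin it down, fix a new pellet overnight and divide it between:

- Routine processing, as your baseline.
- The weekend in formalin, to test the extra time.
- The bone decalcifier for the weekend, followed by washing and routine processing.
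- The bone processor schedule without decalcifier.
- Neutral 10% EDTA for as long as your specimens would need.
- Formic acid/sodium formate (pH 2.2), a gentler acid, also for as long as they would need.

Do the same with low and higher expressing DLL3 lines, in duplicate, and stain everything together. Rings in the bone decalcifier arm alone give you your answer, and the positive lines show how much real signal each treatment costs.

Meanwhile, try a concentration-matched isotype control and a second DLL3 clone on the existing blocks. Rings with the isotype suggest general antibody stickiness, while rings with only your clone suggest cross-reactivity. Genuine DLL3 usually includes granular cytoplasmic staining, so compare the pattern too.

For the study, I'd move to EDTA or the buffered formic acid if that arm keeps the negative blank and preserves the positives' strength and pattern, using thin slices because whole femoral heads would take far too long. Better still, take off any soft lesional tissue before decalcification. I wouldn't just dilute the antibody until the rings vanish, as you could lose weak true positives.

Hold off scoring anything that has already had that prep, and call ring-only staining "indeterminate, possible decalcification artefact". Don't count it as negative, since acid can also erase real signal, and resolve it on undecalcified tumour where you can. Keep the odd block, too, because it has caught a false positive that your ordinary control would have missed.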